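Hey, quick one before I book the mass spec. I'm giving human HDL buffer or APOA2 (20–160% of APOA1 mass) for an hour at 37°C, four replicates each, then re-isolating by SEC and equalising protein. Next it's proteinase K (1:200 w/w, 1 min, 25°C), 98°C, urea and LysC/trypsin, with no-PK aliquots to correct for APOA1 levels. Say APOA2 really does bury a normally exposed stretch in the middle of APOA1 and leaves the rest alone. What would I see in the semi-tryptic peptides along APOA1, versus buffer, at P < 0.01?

I start from what a semi-tryptic peptide reports: one end was cut by proteinase K during that minute, so its abundance follows how accessible that site was and how much APOA1 was present. Burying a stretch should reduce the peptides whose non-tryptic ends fall within it.

Could extra protein alone do that? At equal total protein, APOA2-rich samples contain less APOA1, especially if APOA2 displaces some from the particles. That would lower all APOA1 peptides together, which is what the no-PK aliquots correct. APOA2 could also compete for the protease, but SEC removes unbound material and the enzyme-to-total-protein ratio is fixed. Any remaining competition should shift cleavage broadly along APOA1. To mimic burial, it would have to suppress neighbouring middle sites while sparing similarly susceptible sites elsewhere, which seems unlikely.

Then I wonder about the one-minute digestion, where a few seconds in timing or heating could change cleavage by roughly ten percent. That also acts across the protein, and it shouldn't track APOA2 dose. It could hide weak protection, but would hardly create a local, graded pattern. With no structural change at all, I'd expect about one in a hundred tested peptides to pass P < 0.01, without a consistent position or dose trend.

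So I'd expect a cluster of semi-tryptic peptides significantly lower than in buffer, with their proteinase K cut sites mapping to the buried middle stretch. The decrease should deepen as more APOA2 is incorporated, perhaps levelling off, and the lowest dose may miss significance. Corrected peptides from the N- and C-terminal regions should stay near a ratio of one, apart from the odd chance hit. Fully tryptic peptides spanning the protected sites should rise, though only slightly if little was cleaved there originally. I'd plot the results by cut position and go ahead with the booking.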